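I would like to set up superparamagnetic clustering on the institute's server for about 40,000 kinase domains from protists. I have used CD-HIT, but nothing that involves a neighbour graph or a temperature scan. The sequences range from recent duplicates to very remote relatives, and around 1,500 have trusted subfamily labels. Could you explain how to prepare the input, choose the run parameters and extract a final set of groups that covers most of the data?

I'd trim to the kinase domain with HMMER and Pfam, drop fragments under about 200 residues, and collapse duplicates with CD-HIT at 90%, keeping the membership lists. Run all-against-all BLASTP with an E-value cutoff of 1e-5 (0.1 for remote relatives) and a few hundred hits per query. Convert scores to distances, for example one minus the bit score divided by the smaller self-score.

Connect sequences that are in each other's top K hits. Check whether your implementation accepts sparse distances, since a full matrix takes about 13 GB.

Start with 20 Potts states, 1,000 Swendsen-Wang sweeps per temperature after burn-in, and a correlation threshold of 0.5. Scan from 0 to 0.3 in steps of 0.01, extending until the clusters dissolve, then refine around the susceptibility peaks, which mark splits.

Subfamilies separate at different temperatures, so follow the hierarchy and keep clusters that melt without splitting into subclusters of three or more, favouring those that persist over several steps.

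Small K misses divergent subfamilies, while large K can blur good clusters, so raise it in stages. Start at K=2, freeze the clusters and replace each with its most central member. Cluster these with the unassigned sequences at 6, then repeat at 20, 64 and all neighbours, keeping earlier assignments.

Freezing also preserves mistakes, so compare against single runs at 10, 20 and 30 neighbours, with a minimum spanning tree added to retain remote relatives. Use two thirds of your labels to choose the cuts and when to stop, reserving the rest for testing.

Finally, build an HMM per cluster, assign leftovers with one clearly best hit, and restore the duplicates. Some protist kinases will properly remain unassigned. If SPC proves awkward, MCL on the same similarities, with inflation from 1.4 to 4, is easier to run.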